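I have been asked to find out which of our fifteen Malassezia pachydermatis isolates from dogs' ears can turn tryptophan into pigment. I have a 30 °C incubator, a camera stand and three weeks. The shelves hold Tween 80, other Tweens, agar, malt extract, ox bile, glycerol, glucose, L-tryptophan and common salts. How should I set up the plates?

Tween 80 agar with tryptophan would be quickest, but I would be measuring what cells can make while giving them very little to work with. An underfed cell and an incapable one can give the same blank. Retinal cells in fuel-free buffer show no nitric oxide response to red light, for instance, although they respond once given pyruvate.

My blank would be a pale colony, and I might cross a producer off the list. That is a real hazard in M. furfur, where Tween 80 agar can make capable strains look weak at up to 0.5 mg/ml tryptophan. Its pigmentation depends on strain, carbon and inorganic sulfur, besides nitrogen. I can only suspect the same of my species.

So I will start with peptone-free mDixon: per litre, 36 g malt extract, 10 g ox bile, 10 ml Tween 40, 2 ml glycerol and 20 g agar. I will compare 0, 0.1, 0.25 and 0.5 mg/ml tryptophan, then give pale isolates ten days on glucose, salts and lipid agar with sulfate.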